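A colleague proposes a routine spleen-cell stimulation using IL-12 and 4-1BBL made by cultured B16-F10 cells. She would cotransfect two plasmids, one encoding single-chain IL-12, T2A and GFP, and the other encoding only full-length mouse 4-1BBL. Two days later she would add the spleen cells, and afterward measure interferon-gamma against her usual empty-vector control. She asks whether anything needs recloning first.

Review: Nothing does. Cultured B16-F10 cells lose almost all surface staining for mouse 4-1BBL when it follows IL-12 and the protein-separating T2A peptide within one reading frame, even though IL-12 secretion continues. Her IL-12 plasmid does contain T2A, but the protein behind it is GFP. The ligand comes from another plasmid and is translated independently, with neither an upstream signal peptide nor a 2A junction. The arrangement that loses the ligand is therefore absent. She should run the stimulation as proposed.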